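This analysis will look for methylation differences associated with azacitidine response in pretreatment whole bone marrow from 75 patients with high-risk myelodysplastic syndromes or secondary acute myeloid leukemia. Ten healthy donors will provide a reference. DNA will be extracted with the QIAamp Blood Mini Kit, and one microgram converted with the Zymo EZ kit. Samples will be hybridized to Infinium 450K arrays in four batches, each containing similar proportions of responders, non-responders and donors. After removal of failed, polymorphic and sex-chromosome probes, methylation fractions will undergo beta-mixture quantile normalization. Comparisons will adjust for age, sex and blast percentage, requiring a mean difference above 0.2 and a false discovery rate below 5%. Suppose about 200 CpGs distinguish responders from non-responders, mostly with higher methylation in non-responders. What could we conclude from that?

Array batches can shift methylation values, but to create this result they would need to track response. Your groups are balanced across all four batches, and typical residual shifts are a few percentage points, well below your 20-point threshold. Batch is therefore more likely to cost a little power than to generate these hits, and including it as a covariate is sufficient.

Cell composition deserves more thought, because whole marrow mixes blasts, maturing myeloid cells, erythroid precursors and lymphocytes. You already adjust for blasts, although that does not capture the other lineages or the size of the malignant clone. For composition alone to produce a difference of 0.2, the groups would need to differ on average by at least 20 percentage points in a cell population, even at CpGs that are fully methylated in that population and unmethylated elsewhere. Individual marrows vary that much, but such a systematic difference at similar blast counts is less likely. Checking the hits against lineage-specific CpGs and marrow differentials would show whether it contributes.

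You could reasonably conclude that pretreatment marrow methylation at these sites is associated with azacitidine response, with non-responders mostly more methylated, after accounting for age, sex and blast percentage. The donors will help show which group departs from normal. These CpGs would be a candidate biomarker set, with neighbouring sites probably representing fewer independent regions. They would not show that methylation causes resistance, since they may mark a genetic or biological subtype, and using them to predict response would require testing a fixed signature in an independent cohort.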